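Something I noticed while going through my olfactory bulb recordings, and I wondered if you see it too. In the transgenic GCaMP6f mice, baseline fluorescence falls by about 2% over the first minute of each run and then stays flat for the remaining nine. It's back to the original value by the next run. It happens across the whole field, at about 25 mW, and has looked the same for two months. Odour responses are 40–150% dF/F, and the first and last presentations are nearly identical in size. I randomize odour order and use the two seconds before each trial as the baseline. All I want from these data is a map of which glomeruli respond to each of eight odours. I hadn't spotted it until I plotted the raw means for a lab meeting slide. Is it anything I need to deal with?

No, there's nothing here you need to fix. A small dip that levels off and recovers between runs is most likely reversible photoswitching of GCaMP into a dim state, or perhaps slight settling of the laser or detector. Lasting bleaching or damage would accumulate, whereas yours has been stable for two months.

It won't affect your maps either. Your baseline comes from the two seconds before each trial, so the drift within even an early trial is only a fraction of a percent, against responses of 40–150%. Randomizing the order stops it favouring any odour, and the matching first and last responses show that the preparation is holding up.

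Keep the same power and analysis, and go ahead with the maps. If anyone asks at lab meeting, showing the first and last responses overlaid should settle it.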